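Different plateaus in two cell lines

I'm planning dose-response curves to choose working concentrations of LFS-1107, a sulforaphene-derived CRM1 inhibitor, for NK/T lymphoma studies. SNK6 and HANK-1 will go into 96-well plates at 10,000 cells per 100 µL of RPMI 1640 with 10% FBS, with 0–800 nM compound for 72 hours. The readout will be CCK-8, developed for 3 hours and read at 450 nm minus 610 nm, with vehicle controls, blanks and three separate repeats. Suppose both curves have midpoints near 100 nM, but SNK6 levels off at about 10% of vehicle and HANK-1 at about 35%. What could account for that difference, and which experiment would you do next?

Similar midpoints suggest similar potency, while the plateaus describe what happens once the response saturates. CCK-8 measures metabolic activity relative to a growing control, so growth rate alone could explain the gap. Complete arrest would leave 10% if controls doubled about 3.3 times, and 35% if they doubled 1.5 times. Alternatively, SNK6 may die while HANK-1 arrests, or HANK-1 may retain tolerant cells or more metabolic activity per cell.

Could glutathione depletion be responsible? A well at 100 nM holds only 10 pmol of compound, serum thiols compete for it, conjugation is reversible, and cells replenish glutathione throughout the 72 hours. General redox stress from isothiocyanates usually needs micromolar doses, so it is an unlikely explanation.

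I would next count viable cells at 0, 24, 48 and 72 hours, with annexin V and viability staining, using vehicle, 100 nM and a plateau dose such as 400 nM. Matching growth-rate-corrected responses would implicate doubling time, whereas greater death in SNK6 would show a real difference in cell fate.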